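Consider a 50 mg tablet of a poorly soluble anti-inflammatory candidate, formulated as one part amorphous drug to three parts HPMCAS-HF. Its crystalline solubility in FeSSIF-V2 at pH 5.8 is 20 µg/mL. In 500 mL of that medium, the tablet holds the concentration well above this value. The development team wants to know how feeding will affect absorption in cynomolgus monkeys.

The answer depends chiefly on conditions that have not yet been tested. After a meal, intestinal pH in this species is reportedly about 5–6, and release from HPMCAS-HF can collapse between 5.8 and 5.5. Drug held in the hydrated, undissolved polymer then has hours to crystallize.

Make four batches of FeSSIF-V2 differing only in pH: 5.0, 5.5, 5.8 and 6.0. Include FaSSIF and a crystalline reference tablet, and run three vessels per condition at 75 rpm for five hours. Calculate S = C/Cs, the dissolved concentration over the crystalline solubility measured in that medium. Complete release here would give 100 µg/mL, or S = 5 at pH 5.8. Confirm that every medium allows at least 2. Finally, examine the remaining solids under polarized light.

When S lingers around 1 or less in the two most acidic media and the reference is insensitive to pH, food may lower AUC and Cmax and postpone the peak by many hours. Drug crystals reinforce this conclusion. Because supporting evidence is limited, confirm it in fed and fasted animals sampled for 48 hours.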